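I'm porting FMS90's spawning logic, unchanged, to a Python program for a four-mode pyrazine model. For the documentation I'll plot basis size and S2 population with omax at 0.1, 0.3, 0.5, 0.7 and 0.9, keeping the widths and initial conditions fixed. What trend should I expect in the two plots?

Your horizontal axis moves two acceptance rules at once, in contrary senses. Where that happens, the number of survivors tends to peak somewhere inside the range, since a different rule takes over at each end.

I would therefore suspect a hump in basis size, with S2 emptying more slowly at both extremes. Pyrazine may be less sensitive than the two-dimensional model where this slowing is established, so log which rule refuses each child. Without that, readers could take your rightmost point for the converged answer.

The logic you are copying demands parent-child overlap greater than omax at spawning, and overlap with existing functions less than omax after back-propagation. Your log should show the first rule dominating at 0.9 and the second at 0.1. Add points at 0.4 and 0.6, confirm that the populations are steady between them, and document 0.5 as the default, with a warning that raising it doesn't converge the basis.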